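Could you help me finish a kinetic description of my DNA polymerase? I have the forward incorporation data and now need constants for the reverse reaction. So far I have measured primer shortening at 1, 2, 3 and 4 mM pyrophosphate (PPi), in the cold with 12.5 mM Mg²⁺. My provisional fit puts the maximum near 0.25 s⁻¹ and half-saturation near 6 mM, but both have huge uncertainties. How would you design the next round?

Your data end below half-saturation, so you need higher PPi. Only about 5 mM stays dissolved with magnesium at equilibrium, but a fresh mixture takes around 30 seconds to precipitate. Your reaction should fit inside that interval.

1. Prepare enzyme–DNA with PPi and no Mg²⁺, and initiate by adding the metal. This order matters most. Verify that your enzyme does not bind PPi without metal.
2. Use a primer whose last nucleotide is radiolabeled, and quantify its release as dNTP. Include about 20 µM of that dNTP, unlabeled, with the Mg²⁺ to block label reincorporation and further shortening.
3. Plan from k = kmax[PPi]/(Kd,app + [PPi]) and reach twice Kd,app, which is 12 mM for you.
4. Measure when turbidity appears in your buffer. Your estimates predict a half-life of about four seconds at 12 mM, so sample from 1 to 20 seconds. If precipitation outruns the reaction, this design will fail.
5. Check that each course is a single exponential and that the rates share one hyperbola. Stalled late points suggest precipitation. Reduced early rates at high PPi call for a repeat with more Mg²⁺.
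6. Resist scaling by calculated catalytic metal occupancy. When nucleotide release is much slower than chemistry, moderately impaired chemistry barely affects what you observe. Scaling can then predict rates severalfold too low.
7. Report the constants as apparent. PPi binds productively only to the pretranslocated complex, which may be a small minority, so intrinsic binding can be considerably tighter. A binding signal that slows while growing in amplitude with PPi points to this conformational selection. For intrinsic constants, fit forward and reverse data globally with a translocation step.

This advice rests on one enzyme, buffer and temperature, without control of free Mg²⁺, so depletion might still influence your constants. Retest it if PPi exceeds total Mg²⁺ or metal-dependent chemistry limits your rate.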